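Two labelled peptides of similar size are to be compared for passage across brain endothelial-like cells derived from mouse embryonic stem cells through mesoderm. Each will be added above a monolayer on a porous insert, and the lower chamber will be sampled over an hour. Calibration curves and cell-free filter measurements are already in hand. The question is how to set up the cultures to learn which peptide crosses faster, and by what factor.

Cargo passes through cells and between them. With cellular permeabilities a and b and shared leak L, the filter-corrected ratio is (a + L)/(b + L), which approaches one as leak grows. We must therefore minimize L, which falls as electrical resistance rises. Here resistance climbs from around 140 Ω·cm² on day 3 to 350–400 by day 7, so the two-day human iPSC schedule compresses the ratio. Hence, coat with collagen IV/fibronectin, which roughly doubles resistance over laminin-511, replace retinoic acid medium daily, and measure on the plateau, around days 5–10. Evidence covers one line, so chart resistance in yours.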